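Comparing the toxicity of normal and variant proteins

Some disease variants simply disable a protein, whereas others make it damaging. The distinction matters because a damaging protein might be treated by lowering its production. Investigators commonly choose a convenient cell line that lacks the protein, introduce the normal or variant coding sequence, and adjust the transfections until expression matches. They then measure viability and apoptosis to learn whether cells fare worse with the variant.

This comparison can fail when the reference protein is itself toxic. If the host expresses a redundant paralog, adding wild type may raise their shared activity beyond what cells tolerate, erasing the contrast with a truly toxic variant.

Begin by measuring paralogs that share the protein's function or bind it. When one is abundant, build six conditions into the first experiment: vector, wild type and variant, each preceded by either control or paralog siRNA. The knockdown must spare vector cells and last until harvest. For each siRNA, calculate:

Relative viability = construct signal ÷ vector signal

Then test the construct-by-siRNA interaction across independent experiments, which asks whether knockdown alters the difference between variant and wild type.

Toxicity that survives knockdown only in the variant supports a gain of function, since a disabled protein would resemble vector. If both constructs remain toxic, check depletion and titrate expression before interpreting them.

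How often paralogs conceal variants is unknown, and excess activity remains an unproven explanation. Confirm findings by comparing patient cells with corrected controls and testing whether lowering the variant rescues them.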